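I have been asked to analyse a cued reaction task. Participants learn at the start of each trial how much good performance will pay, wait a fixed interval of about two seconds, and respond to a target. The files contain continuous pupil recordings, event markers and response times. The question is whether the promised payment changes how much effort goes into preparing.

What should preparation look like here? People who know when the target is due probably mobilise late, and their pupils respond later still. Mean size against a pre-cue baseline may therefore look the same across payments, especially with drift adding noise. I need to measure how fast the pupil is widening.

First I'll average all conditions together and locate the final rise, probably around 700 ms before the target. I'll fix that start before looking at any contrast. The window can run to 300 ms after onset, since cognitive responses to the target take roughly 400 ms, or to 200 ms if a light reflex is possible.

For each participant's cleaned condition average, I'll calculate slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², with p as size and t in seconds, and compare payments within participants.

The timing rests on thin evidence, so I should check for a straight ramp and try neighbouring windows. Faster responses with steeper slopes would support an effort reading without excluding arousal. Size stays as a secondary measure.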